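How can a damaged cell pass a test? Bloodstream trypanosomes grow normally after losing most of their mitochondrial ATPase, because they have plenty spare. Blocking the carrier that supplies the enzyme exposes the loss, possibly because the remaining complexes cannot tolerate short rations.

Similarly, proteins bound weakly to membrane rafts resist cold detergent as well as firmly bound ones do, while warmth dissolves both. Near 20°C, weak association can fail while normal association holds. Both defects emerge once the test is suitably demanding.

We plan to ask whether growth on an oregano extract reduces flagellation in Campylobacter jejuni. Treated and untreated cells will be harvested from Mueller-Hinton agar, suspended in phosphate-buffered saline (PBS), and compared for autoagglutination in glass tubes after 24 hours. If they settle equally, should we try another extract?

This plan judges a possibly partial loss under one condition. Where a remnant suffices to pass, weakened and healthy samples score alike.

| Role | Trypanosomes | Rafts | Campylobacter |
|---|---|---|---|
| Weakened part | ATPase | Association | Flagella |
| Lenient test | Growth | Cold extraction | Probably settling in PBS |

An active extract could therefore be discarded. Change the medium first. The analogies cannot say which to choose, but Mueller-Hinton broth with 0.002% Tween-20 can reveal a partial defect that PBS and plain broth miss. The evidence comes from mutants, so treat this as a pilot.

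Adjust cells to OD600 1.0 in 5 mL of that medium, with an aflagellate control. Measure the top 1 mL immediately and again after 24 undisturbed hours at room temperature. Cells short of flagella should settle less, which you can check against electron microscope counts.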